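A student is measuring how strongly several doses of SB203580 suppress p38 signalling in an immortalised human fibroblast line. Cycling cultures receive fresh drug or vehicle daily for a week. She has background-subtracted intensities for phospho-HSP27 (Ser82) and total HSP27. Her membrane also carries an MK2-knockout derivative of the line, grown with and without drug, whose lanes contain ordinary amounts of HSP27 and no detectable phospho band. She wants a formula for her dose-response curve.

The usual calculation divides phospho-HSP27 by total HSP27 and compares drug with vehicle. Its weakness is that the antibody counts Ser82 phosphorylation regardless of which kinase supplied it.

Write the normalised signal as R = M + B, where M comes through p38 and MK2, and B comes from other routes. If treatment leaves a fraction f of M, and B stays constant, then:

R(drug)/R(vehicle) = (fM + B)/(M + B).

When B dominates, this ratio stays near 1 even with complete inhibition. That may explain the persistent band in some Rothmund–Thomson fibroblasts, where inhibition should be judged by loss of the upper band on a total MK2 blot.

Here, the knockout lanes estimate B, and it is undetectable with or without drug. Setting B to zero gives:

f = R(drug)/R(vehicle).

The ordinary calculation therefore holds. Using unsaturated bands, the student should calculate R for each parental-line sample, divide by its matched vehicle value, and plot 100 × (1 − f) against log dose as the percentage suppression of HSP27 phosphorylation.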